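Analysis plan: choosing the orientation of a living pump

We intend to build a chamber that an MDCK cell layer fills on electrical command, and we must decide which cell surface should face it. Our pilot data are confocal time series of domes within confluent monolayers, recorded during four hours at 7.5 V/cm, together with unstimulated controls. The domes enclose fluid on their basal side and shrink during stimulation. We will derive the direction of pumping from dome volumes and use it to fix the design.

Before choosing an orientation, we will repeat the recordings with monolayer migration stalled. A DC field makes the sheet crawl, which may break dome rims and drain lumens even while fluid is entering. The pilot data could therefore lead us to build on the wrong sign.

We will titrate the PI3K inhibitor LY294002 on flat sheets, starting near 25 µM, until velocity along the field approaches zero. Excess drug can reverse migration. After removing silicone stencils, we will preincubate for one hour and maintain that dose in the perfusate. Field and sham groups will each run with and without drug.

Only domes with verified stationary surroundings will inform the design. One speed cutoff, set from sham motion blind to volume, will apply throughout. We will compare baseline-normalized volumes with drug-treated shams and report migrating domes separately.

We expect stalled domes to fill, as apical-inward cysts do, so orientation may not determine flow direction. That inference rests on one cell line, one inhibitor and differing geometries. We will therefore prototype both orientations and measure pumping rates directly.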